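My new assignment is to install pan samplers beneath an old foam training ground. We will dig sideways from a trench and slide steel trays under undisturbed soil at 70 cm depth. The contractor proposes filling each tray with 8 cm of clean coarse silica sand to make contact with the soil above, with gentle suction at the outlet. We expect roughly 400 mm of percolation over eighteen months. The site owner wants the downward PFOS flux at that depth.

Everything I sample must cross that fill, and suction will keep it unsaturated. PFOS adsorbs at air-water interfaces, so fresh fill will take it up while letting water through. Multiplying bottle concentration by volume could badly understate the flux entering the tray.

I can size the effect in three steps.

1. I estimate the fill's water content θ from its retention curve, the percolation rate and the outlet suction. For now I assume 0.07.
2. I calculate interfacial area as A = (ρg/γ)∫h dθ, from θ to saturation, with h the suction head. Water density times gravity over surface tension, ρg/γ, is about 13.6 cm⁻². Until I have the curve, I take A = 43 cm⁻¹ for drained coarse sand.
3. I find the drainage required for breakthrough, D = L(θ + KA). Below about 1 mg/L, the PFOS interfacial coefficient K is roughly 0.15 cm. This gives 65 mm per centimetre, or 520 mm for a thickness L of 8 cm.

The project could end before the main front reaches a bottle. The estimate is only good to within severalfold, but K values of 0.03–0.6 cm give about 110–2,100 mm. All exceed my target of 40 mm, a tenth of expected percolation.

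I will ask for fine stainless mesh on a perforated plate pressed against the soil. If the uneven roof demands fill, I will use as little coarse gravel as possible and recalculate. Keeping the sand would mean modelling its retention and monitoring much longer.

The mesh option is unproven, so a bench mock-up must show that it collects water and passes PFOS nearly in step with bromide at field-like unsaturated flow. Flooding it would hide the effect. I will also avoid installing anything as a slurry, and will not take an early spike for the main front. On retrieval, I will extract any fill with its pore water and count that PFOS alongside the soil and bottle inventories.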